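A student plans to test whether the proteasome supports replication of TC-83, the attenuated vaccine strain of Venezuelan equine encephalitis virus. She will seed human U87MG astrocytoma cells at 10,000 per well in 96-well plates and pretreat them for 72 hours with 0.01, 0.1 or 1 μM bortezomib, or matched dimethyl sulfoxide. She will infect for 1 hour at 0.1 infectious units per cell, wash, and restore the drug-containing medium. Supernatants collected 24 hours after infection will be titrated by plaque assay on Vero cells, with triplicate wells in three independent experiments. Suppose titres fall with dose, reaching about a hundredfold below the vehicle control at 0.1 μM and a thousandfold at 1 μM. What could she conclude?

Each plaque traces back to a living U87MG cell that was infected and released virus, so I start by asking how many such cells remain. They receive bortezomib for 72 hours before infection and another 24 afterwards. Even one day could cause some toxicity, but this is four. Over that span, bortezomib typically kills or arrests cultured tumour cells at roughly tens of nanomolar or below, and her effective doses are 100 and 1,000 nanomolar.

Meanwhile, the vehicle cells keep dividing. By infection, the treated wells probably hold a small fraction as many viable cells, so an inoculum based on seeding or control counts no longer gives the same multiplicity. The wash then removes loosened, dying cells along with any virus they took up, and the survivors have impaired protein synthesis. As a rough illustration, twentyfold fewer cells each yielding fivefold less virus would give the whole hundredfold drop without any specific proteasome requirement.

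Next, the supernatant carries drug onto the Vero cells. That could suppress plaques in barely diluted samples, but serial dilution and brief adsorption should make it minor beside the damage to the producer cells.

She could conclude only that this treatment lowers infectious yield per well, most likely largely through host cell loss and toxicity. It would not establish that the proteasome supports replication. I would shorten pretreatment to about two hours, collect earlier, and measure viable cell numbers in matched uninfected wells at infection and harvest. A fall in titre at doses that inhibit the proteasome while preserving viability, reproduced with an unrelated proteasome inhibitor, would support her hypothesis.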